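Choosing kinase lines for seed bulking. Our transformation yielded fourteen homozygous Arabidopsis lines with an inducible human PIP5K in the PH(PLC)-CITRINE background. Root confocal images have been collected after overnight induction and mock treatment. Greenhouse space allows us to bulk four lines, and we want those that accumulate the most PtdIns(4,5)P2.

Root images of PH(PLC)-CITRINE can look unchanged even when this kinase has greatly increased PtdIns(4,5)P2. Picking by membrane signal could therefore eliminate our best material.

1. Take all fourteen lines and the parent forward, because a cytosolic sensor excludes nothing.
2. Prepare induced and mock samples, each with at least three replicates of three six-day-old seedlings, so that scatter can be judged.
3. Give each sample 10 µCi of ³²P-orthophosphate for about 20 hours. Extract, run thin-layer plates, and phosphorimage to measure the lipids themselves.
4. Divide PtdInsP2 and PtdInsP by total labeled phospholipid to correct for uptake and loading. Calculate induced/mock changes for both and for PtdInsP2/PtdInsP.
5. Bulk the four strongest lines whose PtdInsP2 and ratio rise reproducibly beyond the parent's response. Require parent-like mock levels to exclude leaky expression. Twofold is an unvalidated starting cutoff, so adjust it to your scatter.
6. Cross in PH(FAPP1) in another color and look for its release from the plasma membrane. This supports PtdIns4P consumption, but it is not calibrated for ranking.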